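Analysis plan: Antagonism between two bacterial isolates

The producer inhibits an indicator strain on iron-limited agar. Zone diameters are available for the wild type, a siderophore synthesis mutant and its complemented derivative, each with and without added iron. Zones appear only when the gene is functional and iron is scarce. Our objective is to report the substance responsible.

Attribute the zones to the siderophore only if activity purifies with it and the pure compound reproduces them at the producer's own concentrations. The present data establish only pathway dependence, since mutation and iron could both eliminate a separate product.

Verify purity by HPLC, then run a dose series with the original indicator and agar, including iron-saturated and solvent controls. Measure production and activity across low-iron media and inactive mutants, comparing extracts on one agar. Treat ample siderophore without inhibition as evidence of insufficiency. If realistic doses act weakly, report the substance as unidentified.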